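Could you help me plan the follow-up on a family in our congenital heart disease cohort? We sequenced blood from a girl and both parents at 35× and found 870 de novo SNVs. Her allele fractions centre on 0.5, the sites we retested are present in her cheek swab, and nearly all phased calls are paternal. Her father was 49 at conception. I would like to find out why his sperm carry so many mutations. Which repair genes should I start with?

Hold off on repair genes. A deletion-bearing clone in his blood could conceal variants she simply inherited, and those would pass every check you describe.

Plot the 870 calls along the chromosomes. If they crowd into one segment, compare his heterozygous-to-homozygous ratio there with other samples, and look for lower depth and occasional alternate reads. Lost heterozygosity points to his blood, and another tissue from him can confirm it. Then recount outside that segment. An age-appropriate total leaves no evidence of hypermutation. Pursue his germline only if a genome-wide excess remains.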